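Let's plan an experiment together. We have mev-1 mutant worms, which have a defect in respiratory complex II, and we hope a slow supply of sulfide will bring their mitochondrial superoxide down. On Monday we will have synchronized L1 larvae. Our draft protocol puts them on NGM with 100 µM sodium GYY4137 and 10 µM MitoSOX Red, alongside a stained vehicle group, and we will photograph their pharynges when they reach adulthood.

Now, what might you see if the drug did nothing at all to superoxide? You might still see nearly black worms. This donor can quench this dye right there on the plate, and the loss of probe looks just like a spectacular rescue.

So we change the plan. The larvae grow up with drug or vehicle only. We wash them three times in M9, and only then do they meet the dye, in the dark, on matching plates with no drug. We keep staining short, since the drug's effect may wear off, and clear the gut for an hour before imaging. That sequence is sensible but unproven, so we pilot it.

The quenching itself rests on slim evidence, which is why your first experiment needs no worms. Set up drug, vehicle, and each with dye, both on seeded plates and in buffer with xanthine and xanthine oxidase. Take dye plus drug, minus drug alone. Divide by dye plus vehicle, minus vehicle alone. If you consistently get less than one, you have lost signal without a single mitochondrion present.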